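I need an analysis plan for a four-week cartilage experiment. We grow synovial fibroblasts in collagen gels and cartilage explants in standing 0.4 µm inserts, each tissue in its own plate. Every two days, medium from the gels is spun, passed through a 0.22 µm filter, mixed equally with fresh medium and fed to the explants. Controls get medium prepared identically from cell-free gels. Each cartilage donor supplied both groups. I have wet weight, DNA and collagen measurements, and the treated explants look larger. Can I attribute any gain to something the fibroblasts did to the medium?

Yes, the ordinary treated-versus-control comparison answers that question.

Attribution becomes difficult when a fibroblast-containing tissue shares a well with the recipient for weeks. Cells can then turn up in the neighboring insert and add their own DNA and matrix. Support for this is limited and laboratories' findings are mixed, so check with a source marker if you ever adopt that layout. Your tissues occupy different plates, and only spun, filtered medium passes between them. The fibroblasts have no way to reach the cartilage, and you can proceed as usual.

1. Choose the primary outcome, such as collagen per explant, before running any tests. Treat the other measurements as supporting results.

2. Confirm from your records that the groups began with similarly sized explants. If you have starting weights, calculate each explant's change in weight.

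3. Convert the DNA and collagen readings to amounts using their standard curves, allowing for dilution and digest volume. Report totals per explant as well as amounts per wet weight, because swelling alone can make cartilage heavier.

4. Average replicate explants within each donor and condition. The donor is your independent unit.

5. Subtract each donor's control mean from the treated mean. Report the average difference with its 95% confidence interval, and use a paired t test if the differences are reasonably close to normal. Plot the pairs so readers can see how consistent the response is.

6. Describe the medium preparation, including conditioning time, filtration, dilution and the number of independent batches.

If the treated explants gained DNA or collagen, you can conclude that fibroblast-conditioned medium produced the gain without contact between the tissues. Identifying the responsible component would take further work, since fibroblasts consume nutrients as well as releasing factors. You do not need cell tracing for the present claim.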